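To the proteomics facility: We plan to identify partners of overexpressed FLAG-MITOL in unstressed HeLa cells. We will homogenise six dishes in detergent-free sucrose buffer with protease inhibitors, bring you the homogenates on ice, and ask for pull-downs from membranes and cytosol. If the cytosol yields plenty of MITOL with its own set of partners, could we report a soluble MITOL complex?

Reply: Your material would spend time as an active mixture before we separated it. Molecules go on changing in such an interval, and the later form gets mistaken for the original. People using respiratory syncytial virus as antigen meet this when its fusion protein refolds in the refrigerator: the protein remains detectable, but its starting shape has largely gone.

For you, the thing that changes is location. Tagged MITOL can detach substantially during fractionation, although it crosses the membrane four times. Probably the ATPase p97 keeps extracting it, which protease inhibitors wouldn't prevent. Your soluble complex could therefore have formed in the tube.

Please first prepare matched homogenates with 10 µM NMS-873, a p97 inhibitor, or vehicle in the lysis buffer. Promptly remove nuclei, spin cold at 3,000 × g and then 100,000 × g, and blot equal cell equivalents. This combination gives usable fractions, though the drug's own contribution is unproven. Less soluble MITOL with the drug would point to release after lysis. Before ordering cytosolic pull-downs, look for dispersed MITOL by imaging intact cells.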